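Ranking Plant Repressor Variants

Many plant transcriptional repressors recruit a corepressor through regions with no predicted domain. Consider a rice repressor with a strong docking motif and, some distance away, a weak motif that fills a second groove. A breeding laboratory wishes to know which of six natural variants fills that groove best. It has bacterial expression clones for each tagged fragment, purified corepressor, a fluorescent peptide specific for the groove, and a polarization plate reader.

Purify every variant cold, without urea, guanidine or heating. Apparently disordered fragments may contain local structure that aligns their motifs, and removing denaturant does not guarantee its return. A ranking of denatured preparations could therefore reflect their handling.

Rank the variants by titrating each against corepressor and the groove probe, then fitting competition constants. Overall affinity is a poor substitute, because the docking motif keeps binding even when the groove is mostly vacant. How widely this damage occurs is unknown, so check any denatured preparation against a small native batch by probe displacement.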